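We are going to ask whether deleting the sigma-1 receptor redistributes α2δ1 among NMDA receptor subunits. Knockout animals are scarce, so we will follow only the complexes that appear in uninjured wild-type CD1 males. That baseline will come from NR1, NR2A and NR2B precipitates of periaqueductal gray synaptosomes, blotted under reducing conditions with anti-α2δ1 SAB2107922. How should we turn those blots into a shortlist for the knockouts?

A complex reaches your shortlist only if it is both precipitated and detected. In wild-type tissue, α2δ1 comes down with all three baits. SAB2107922, directed at residues 527–576, reveals it with NR2A but mostly fails with NR1 and NR2B. Your rule would therefore discard two real complexes, however good the input looked.

An antibody to the α2 N terminus reveals all three. Apply Sigma C5105 to each precipitate and calculate, near 150 kDa:

specific signal = signal in bait precipitate − signal in control IgG.

Shortlist every bait with a clear specific signal, and keep C5105 for the knockouts.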